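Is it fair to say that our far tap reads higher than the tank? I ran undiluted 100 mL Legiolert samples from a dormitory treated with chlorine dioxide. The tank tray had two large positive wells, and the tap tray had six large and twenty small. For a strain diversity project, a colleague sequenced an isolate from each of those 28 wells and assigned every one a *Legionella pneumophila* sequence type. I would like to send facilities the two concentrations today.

A rushed report can mistake another bacterium's growth for a *Legionella* hot spot. That happens when something else colonizes one outlet and turns its wells brown or turbid, and true positives from the tank would do nothing to exclude it. It is why positive wells from each tray normally need their identity checked.

In your case, the typing project recovered *L. pneumophila* from every positive well on both trays. None of your count rests on an unidentified signal, so the ordinary reading is correct and further PCR would add nothing.

Look up two large and zero small wells for the tank, then six large and twenty small for the tap, in the manufacturer's most probable number table. Neither tray is saturated, and no dilution factor applies. Send both values per 100 mL with their 95% confidence limits, noting that all positive wells were identified. You can say that the tap sample was higher on that date, and facilities should respond according to the building's water management plan.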